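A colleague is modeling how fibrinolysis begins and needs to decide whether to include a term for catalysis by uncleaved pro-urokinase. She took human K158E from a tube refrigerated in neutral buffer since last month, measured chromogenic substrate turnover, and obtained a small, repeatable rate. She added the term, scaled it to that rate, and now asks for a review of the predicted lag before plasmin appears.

The predicted lag is probably too short, because the model credits the zymogen with work done by two-chain enzyme. Although K158E withstands plasmin, urokinase appears to open its mutated activation site during cold storage.

She should remake the protein, hold it in 10 mM benzamidine, and begin each session by removing the inhibitor on a size-exclusion column, assaying as soon as it elutes. This explanation rests on limited data, so she should compare fresh and stored rates, which also tests the protection. If fresh material gives only background, she should model the term from zero to her detection limit.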